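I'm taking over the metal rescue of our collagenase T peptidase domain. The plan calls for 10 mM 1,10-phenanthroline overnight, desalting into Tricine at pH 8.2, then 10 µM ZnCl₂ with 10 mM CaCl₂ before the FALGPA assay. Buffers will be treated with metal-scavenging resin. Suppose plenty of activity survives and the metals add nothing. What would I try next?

Most people would blame stray zinc for refilling the enzyme early, but resin-treated buffers make that unlikely. I'm more doubtful about assuming that whatever I switch off can be switched on again. If depletion ruins the molecules it affects, I measure only the survivors, and pushing harder gives me nothing more to restore.

Phenanthroline can leave this domain in that state, about half active and unresponsive to either metal or both, conceivably because the zinc site is bent out of shape. I could waste the stock on repeated stripping, or wrongly doubt the zinc requirement.

My next move would be a different chelator on fresh protein: 10 mM EDTA overnight at 4 °C, then desalting and the same metals, separately, together and omitted. Together they should give about a fourfold increase. EDTA leaves activity too, so for my lowest baseline I'll include 1 mM in one assay. Others have had inconsistent outcomes, so I'll test the recovery in independent repeats against a mock given both metals.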